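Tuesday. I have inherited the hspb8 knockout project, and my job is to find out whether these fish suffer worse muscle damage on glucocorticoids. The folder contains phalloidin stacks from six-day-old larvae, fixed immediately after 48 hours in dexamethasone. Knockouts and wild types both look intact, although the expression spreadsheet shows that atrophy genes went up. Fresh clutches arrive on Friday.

I can't call the genotypes equal yet. These larvae barely move, so fragile fibers may simply never have been pulled loose. I need them swimming before I fix them. I'll finish the next treatment with an hour at 39 °C, adding tricaine only afterward, then fix and count detachments blind. Both genotypes need vehicle and unheated controls, and I'll check that they swim comparably. Since that hour is only a starting value, I'll first tune it to damage treated wild types mildly while sparing vehicle controls. Any extra knockout susceptibility should then have room to show.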